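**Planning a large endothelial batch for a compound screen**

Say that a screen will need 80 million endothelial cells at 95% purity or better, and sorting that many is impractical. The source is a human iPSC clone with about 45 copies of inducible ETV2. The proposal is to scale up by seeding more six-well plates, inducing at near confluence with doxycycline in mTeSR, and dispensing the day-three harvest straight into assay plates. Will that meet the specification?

**Problem.** Induction in mTeSR yields roughly 80% CD31+CD144+ cells, however many plates you add. Plain DMEM/F12 raises that past 95%, but cell numbers drop, so the batch also needs expansion.

**Remedy.** Start each Matrigel well with 2 million cells in mTeSR and 10 µM Y-27632. Rinse after 24 hours, then feed daily for three days with plain DMEM/F12 and 1 µg/mL doxycycline. Resist supporting the thinning cultures with serum, growth factors or insulin. Insulin reduces purity and is present in Advanced DMEM/F12.

Transfer the Accutase harvest to collagen IV at about 30,000/cm². Use human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, which beats EGM2 on purity and yield. Feed the next day and collect on the second, at about 99% purity.

**Batch size.** Allow roughly four final cells per starting stem cell, so 80 million requires about 20 million, or ten wells. If the clone is new to plain medium, first compare day-three live double-positive counts against mTeSR. Once purity approaches 95%, seed two full plates, or more if counts are low.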